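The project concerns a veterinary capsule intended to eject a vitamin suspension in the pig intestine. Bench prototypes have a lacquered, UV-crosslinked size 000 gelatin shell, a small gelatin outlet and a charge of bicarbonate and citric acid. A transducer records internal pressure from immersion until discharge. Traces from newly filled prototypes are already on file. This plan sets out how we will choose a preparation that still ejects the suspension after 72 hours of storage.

A burst pressure records how strong the outlet was at the moment it failed, and wet gelatin appears to lose strength with time. Anything that slows gas production can thus lower the reading. Drying the acid, the obvious preservative step, removes water that helps it react and can sacrifice roughly 60% of the pressure. We will assess every preparation for this penalty.

1. The preferred preparation will retain citric acid monohydrate, with 1.2 parts bicarbonate per part acid by mass and about 420 mg in total. Mixing, filling, seam sealing with UV-curing glue and enclosure in foil will take place at 15–19% relative humidity. Heat-sealed pouches will stay at room temperature without desiccant, since chilling and desiccant embrittle shells. We anticipate preserved pressure with later discharge.

2. The fallback, for use if timing must hold too, will add vacuum drying of the acid at 55 °C for three nights. Its body and outlet will receive three dips of 7% enteric polymer in ethanol, soluble above pH 5.5. A more water-permeable polyurethane will replace the lacquer beside the charge, a change useful only with that covering. These capsules will pressurize for 30 minutes in simulated gastric fluid before entering intestinal fluid. An hour in acid risks shell rupture.

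3. For each preparation, we will test at least five capsules fresh and five after storage, tabulating assembly humidity, lag, slope, burst pressure and rupture site.

4. We will plot pressure at burst against elapsed time separately for bare and covered outlets, because covering should largely remove the relationship. Caked powder with holed walls will be read as probable premature reaction, and prolonged lag with undamaged walls as probable lack of water.

5. Acceptance will depend on the absolute pressure needed to eject the suspension, since an unchanged pressure may still be inadequate.

The supporting evidence is sparse and concerns 0.5 mm outlets on the bench. Longer storage and water-resistant outlets would need separate checks.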